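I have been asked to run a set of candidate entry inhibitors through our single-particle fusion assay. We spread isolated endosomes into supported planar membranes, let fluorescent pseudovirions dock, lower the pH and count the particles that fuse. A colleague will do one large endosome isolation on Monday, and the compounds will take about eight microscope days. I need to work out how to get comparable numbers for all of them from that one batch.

The first job is to speak to my colleague before Monday. The endosomes must go to 4 °C and must not be frozen.

My habit would be single-use aliquots at −80 °C, but thawed endosomes can form malformed membranes that dock virus normally and no longer support fusion. Keeping the lipids and receptors is not enough, since the vesicles also have to spread into a working bilayer. Freezing may upset that assembly, though the mechanism is unsettled. I would see bound particles doing nothing and blame the compounds, the virus or the acid buffer. No control would give me the batch back.

Refrigerated endosomes remain usable for up to two weeks and lose roughly a quarter of their ability to support fusion, so my plan is as follows.

1. I will book all eight days within that window and make membranes as needed. Overruns and biological replicates will get new isolations.
2. While the batch is fresh, I will confirm that the membrane looks smooth and record its efficiency, which is fused particles divided by docked particles.
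3. I will repeat both checks with vehicle every session. If docking holds but fusion collapses, I will inspect the membrane and ask whether the tube froze.
4. I will calculate inhibition as 1 − (treated efficiency / control efficiency), using that day's control from the same batch. Against Monday's baseline, an inactive compound tested late could look about 25% inhibitory.
5. I will set particle counts from the current control, without assuming a linear decline. Losing a quarter means counting a third more docked particles, and a much larger loss means replacing the batch.

The storage evidence is limited to Lassa pseudovirions in one laboratory, so the quarter is for planning and never for correcting data. If freezing becomes unavoidable, I will first compare a small thawed portion with unfrozen material from the same isolation for both appearance and fusion.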